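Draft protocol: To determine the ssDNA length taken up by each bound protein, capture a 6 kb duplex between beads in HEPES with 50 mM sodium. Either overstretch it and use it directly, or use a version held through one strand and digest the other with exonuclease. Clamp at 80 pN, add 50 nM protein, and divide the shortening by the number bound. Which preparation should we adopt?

Comments: The division treats all lost length as material taken up, although one preparation contains an unused parallel support. Bringing such a support under tension stiffens the whole assembly, which then extends less at the same force.

Direct overstretching usually leaves the complement dangling from the tether. Protein can probably couple it to the stretched strand, and the resulting length per protein can be about ten times too large.

Adopt the digestion, because moving the load from one strand to two shortens DNA without compacting it.

1. Calculate x(80 pN) − x(40 pN), where x is ssDNA extension from the extensible freely jointed chain. Expect about 0.05 nm/nt, or 300 nm here.
2. Do not convert melted-duplex shortening into length per protein, even below that value, as coupling may be partial.
3. Verify that the digested tether behaves as bare ssDNA.
4. Obtain koff from washout and kon = (kobs − koff)/c from binding at concentration c. Occupancy is c/(c + koff/kon).
5. Measure shortening on this single strand at several forces between 10 and 80 pN.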